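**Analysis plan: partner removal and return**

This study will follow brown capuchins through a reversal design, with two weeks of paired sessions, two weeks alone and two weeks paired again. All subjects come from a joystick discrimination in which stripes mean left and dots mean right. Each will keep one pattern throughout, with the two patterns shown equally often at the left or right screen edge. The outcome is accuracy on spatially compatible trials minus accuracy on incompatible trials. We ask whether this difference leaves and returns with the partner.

The conventional analysis would read a dip to zero in the middle phase as evidence of co-representation, but indiscriminate responding produces the same dip. Working alone, capuchins trained only to choose between two directions answer almost every stimulus, which fixes both accuracies at 50%. After go/no-go training, they show the effect unaccompanied.

Because findings vary across labs, we will first tabulate absolute accuracy and go and no-go response rates by subject and phase. Subjects responding clearly more on solo go trials will proceed straight to analysis.

We expect both solo rates to approach 100%. Those subjects will train on central patterns, earning a pellet for correct movement or withholding and a 5 s timeout for errors. Their response window will grow from 1 s to 5 s, each step requiring two consecutive 40-trial blocks at 80% or better. They will then receive 40 balanced lateral trials with withholding rewarded and 40 without, in varied order.

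Only solo data showing selective withholding will enter the phase comparison, a binomial mixed model of accuracy with subject as a random effect.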